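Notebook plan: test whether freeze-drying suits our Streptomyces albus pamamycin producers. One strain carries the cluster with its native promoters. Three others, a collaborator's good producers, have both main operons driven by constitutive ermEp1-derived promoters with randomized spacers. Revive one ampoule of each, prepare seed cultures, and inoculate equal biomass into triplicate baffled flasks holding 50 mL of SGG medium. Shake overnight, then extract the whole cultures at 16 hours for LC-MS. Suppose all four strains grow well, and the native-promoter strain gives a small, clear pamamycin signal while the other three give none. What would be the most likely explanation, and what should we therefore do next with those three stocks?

The cells first have to survive drying and revival. Good growth tells us that enough did, although it does not prove that they can still make pamamycin. Drying could leave an unrepresentative handful of survivors, but it would be surprising for that to abolish production in three separate ampoules while sparing the fourth.

In the seed cultures, faster growers gain ground. Pamamycin can harm its producer, so strong expression could favor mutants that have stopped making it. That is a real risk shared by the engineered strains. However, a partial takeover would only reduce the yield, and explaining three blanks this way requires nearly complete takeover each time.

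The cells then get just 16 hours in SGG. Streptomyces cultures usually accumulate such products over several days, so the small native signal probably marks the very beginning. It is tempting to think that constitutive promoters must start sooner, but the word only means that they need no specific inducer. Their activity still varies with growth stage, and product appears only when both operons have supplied enough enzymes and precursors are available. Replacing the native promoters also removes the native timing. All three strains share that change, so one delay could explain all three blanks. A good final yield says little about who starts first.

At extraction, taking the whole culture captures pamamycin whether it is in the broth or stuck to the mycelium, and the native signal shows that extraction and detection work. But harvesting also ends the culture, so everything it would have made later goes uncounted. With no undried comparison, nothing here isolates an effect of drying.

Most likely, 16 hours was too early for the engineered strains. I am moderately confident, since loss of production remains possible. Keep all three stocks and regrow them beside their never-dried counterparts, sampling daily for five days. Judge freeze-drying by how each strain's yield compares with its own counterpart.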